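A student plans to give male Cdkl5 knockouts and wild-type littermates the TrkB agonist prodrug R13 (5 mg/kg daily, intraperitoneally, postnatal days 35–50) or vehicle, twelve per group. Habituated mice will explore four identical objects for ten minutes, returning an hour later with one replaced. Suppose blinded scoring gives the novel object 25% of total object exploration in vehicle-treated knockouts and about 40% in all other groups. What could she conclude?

Her score measures how a mouse divides its exploration among four objects. With no memory of the first session and no object bias, each should receive 25%, so the vehicle-treated knockouts are at chance. At 40%, the novel object gets twice the attention of the average familiar one. If R13 did nothing useful, treated knockouts should also stay near 25%.

The drug could change how much the mice move, but more or less exploration scales the numerator and denominator together. To produce 40%, the extra activity would have to be directed at one particular object. Very little exploration would make the ratio unreliable, which she can check from the times already scored, but general stimulation is an unlikely explanation, especially with the wild-type score unchanged.

The replacement object or its position could also be attractive regardless of memory. However, that should draw the vehicle-treated knockouts too. It would explain the pattern only if the mutation removed that attraction and R13 restored it, which is less likely than a recognition effect and is addressed by the usual counterbalancing of objects and positions.

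Provided the variation among mice supports the group differences, she can conclude that male Cdkl5 knockouts show impaired novel object recognition at one hour, and that this R13 regimen restores performance to about the wild-type level without evidently improving wild types. That supports a rescue of short-term recognition memory, although it does not establish that the benefit outlasts dosing or is mediated by TrkB.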